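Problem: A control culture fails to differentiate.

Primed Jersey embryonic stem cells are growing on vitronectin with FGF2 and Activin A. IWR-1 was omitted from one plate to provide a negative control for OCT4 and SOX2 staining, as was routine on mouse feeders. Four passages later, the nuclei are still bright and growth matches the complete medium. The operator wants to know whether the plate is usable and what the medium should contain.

Likely cause: The staining is probably real, so the plate cannot serve as a negative control. IWR-1 seems to protect against WNT supplied by feeders, although that source is inferred. Without them, there may be too little WNT to disrupt the cells. Replacing antibodies would not address this.

Action: Divide each of two adapted lines among four media, containing no added compound, 2.5 µM IWR-1, 3 µM of the WNT activator CHIR99021, or both. Also withdraw IWR-1 from cells on feeders. Assess growth and staining after four to five passages.

Interpretation: Expect marker loss in the feeder control and with CHIR99021 alone, either of which can supply your negative control. Retention in the other three media means that IWR-1 is needed here only when WNT is activated.

Limits: Outcomes are inconsistent between laboratories, so test each line you use. If untreated cells lose markers, restore IWR-1 and look for surviving feeders or endogenous WNT. Permanent omission requires checks of karyotype, differentiation capacity and extended passaging. Continue using it for derivation and on feeders.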